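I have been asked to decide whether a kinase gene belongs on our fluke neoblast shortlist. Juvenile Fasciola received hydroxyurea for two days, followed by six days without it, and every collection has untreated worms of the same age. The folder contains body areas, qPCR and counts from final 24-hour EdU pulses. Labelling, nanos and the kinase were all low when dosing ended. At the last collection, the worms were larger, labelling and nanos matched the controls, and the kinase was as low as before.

My instinct is to mark the kinase down for failing to come back, so I should check that it had the chance. That judgement goes wrong when proliferation stays suppressed after washout, as it can three days after a week at 25 mM. The worms enlarge anyway, and a real neoblast transcript would be expected to remain low.

Here, though, labelling in the final pulse is back at the control level. Because the pulse covers only the last 24 hours, it reports current DNA synthesis. The return of nanos agrees with it. Proliferation has recovered in these worms, and I can use the ordinary fall-and-rebound criterion.

I will divide each treated expression value by its age-matched control, keep the biological replicates separate, and compare the ratios at the two collections. A gene that tracks proliferating cells should have climbed with nanos. The kinase did not, so provided the replicates agree, it stays off the shortlist. I see no reason to pilot another dose before reporting that.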